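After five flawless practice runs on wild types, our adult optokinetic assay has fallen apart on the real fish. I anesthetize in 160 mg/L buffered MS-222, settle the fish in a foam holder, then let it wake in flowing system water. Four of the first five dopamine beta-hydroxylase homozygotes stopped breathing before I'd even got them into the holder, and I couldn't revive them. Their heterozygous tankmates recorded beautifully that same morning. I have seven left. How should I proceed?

Stop using that dose on the homozygotes. The routine 160 mg/L of MS-222 often kills adult dbh nulls, and the healthy heterozygotes argue against a bad bath. Review the deaths with your vet first.

Use half strength, 80 mg/L, which they can survive for brief procedures. Mix 4 mL of buffered 4 g/L stock with 196 mL of aerated system water. The safety margin is uncertain, so try one homozygote and check it the next morning before doing the rest. Allow for slower induction, and transfer it as soon as it loses balance, with gill flow already running. If breathing slows, flush the gills with fresh system water immediately and keep going while the heart beats. Treat controls and any ungenotyped siblings identically.

If it won't go under, let it recover rather than raising the dose, since even intermediate strengths may be unsafe. The alternative, if approved, is no anesthetic, settling fish awake into wet foam after practicing on heterozygotes. Keep handling brief, as homozygotes may also be sensitive to stress.

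If that fish struggles, switch to a free-swimming optomotor assay, which tests motion vision but not eye movements. Incross the heterozygotes now for replacements, and keep your seven out of breeding, since homozygotes sometimes die during or shortly after mating.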